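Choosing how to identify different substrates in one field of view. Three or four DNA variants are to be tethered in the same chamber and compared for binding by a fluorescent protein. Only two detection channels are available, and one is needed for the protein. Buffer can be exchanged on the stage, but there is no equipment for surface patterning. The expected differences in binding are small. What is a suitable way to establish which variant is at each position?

Tether the variants one at a time and image the same field after each addition. All can carry the same dye, because the round in which a spot appears identifies it. This leaves the second channel for the protein and avoids sequence tags or different dyes that could bias a small difference.

Introduce the first biotinylated variant at about 5 to 20 pM and watch until it reaches a quarter to a third of the final density. Wash with 10 to 20 chamber volumes, including the inlet tubing, confirm that no new spots are arriving, and record a short map at low power with oxygen scavenger and Trolox. Repeat for the others, aiming for a total of about 0.1 to 0.2 spots per square micrometer. Use fiducial beads to correct drift, and discard positions that overlap or brighten in a later round. Then add the protein and record all variants together.

The main risk is misassignment through carryover or a dye that was temporarily dark, either of which shrinks real differences. A mock loading round with buffer measures that error. Bleaching between rounds makes new arrivals easier to recognize, but risks photodamage and prevents a final check that each DNA is still present.

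Because the expected effects are small, rotate the loading order across at least three or four chambers and treat each chamber as a replicate. Also load one variant in two separate rounds, since the apparent difference between those identical populations shows how small an effect is believable. Compare arrival rates and dwell times separately, using DNA-free positions to estimate background. Those positions miss any sticking of the protein's label to the DNA's dye, which could blur small differences. Your pair may be fine, but a restriction site beside the dye lets you cut it off after mapping. Skip the digestion if cut and uncut control DNA behave alike.

If the field cannot be held during loading, or many more variants are needed, use single-stranded barcodes and read them after the experiment with successive fluorescent oligos, checking that the protein ignores the tags. Coding by brightness is quicker for two variants, but uneven illumination and incomplete labeling make it unreliable for four.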